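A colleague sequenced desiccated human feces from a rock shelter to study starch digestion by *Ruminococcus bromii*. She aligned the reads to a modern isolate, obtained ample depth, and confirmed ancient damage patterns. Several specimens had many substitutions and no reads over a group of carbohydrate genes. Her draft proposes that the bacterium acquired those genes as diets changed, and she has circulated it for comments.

The draft has not yet shown that this organism is *R. bromii*. A relative absent from the database could produce the same depth, damage, substitutions, and gaps. Dental calculus offers a warning: *Candidatus* Tannerella abscondita, common in ancient samples, maps to *T. forsythia* while lacking prtH and forsylisin, creating a false history of virulence gain. How often other genera mislead this way is unknown, so she should test hers.

She should assemble and bin every specimen individually, retaining genomes with completeness of 50% or more and contamination below 10%. These should be clustered at 95% average nucleotide identity alongside ancient and modern genomes from across the genus, including unnamed ones, with marker trees confirming the groups. References come afterward, one per cluster, for competitive mapping.

The dietary claim needs the genes to become more frequent within one species, with absences checked in reads and AT-rich genes treated cautiously. If the trend disappears once species are separated, it reflected which species each specimen contained.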